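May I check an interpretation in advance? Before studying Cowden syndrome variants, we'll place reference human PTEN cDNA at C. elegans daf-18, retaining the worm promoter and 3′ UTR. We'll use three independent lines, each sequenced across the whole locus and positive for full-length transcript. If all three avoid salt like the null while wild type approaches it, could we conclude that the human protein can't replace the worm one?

A botched edit is what most reviewers would suspect, and your sequencing disposes of that. The weak link is the step from "the message is present" to "the protein had a fair trial". RNA doesn't tell you how much product accumulates, and any shortcoming built into a construct will recur in every line made from it.

Your three lines would therefore show only that this construct fails. That is in fact what to expect of PTEN between the daf-18 flanks, although inadequate protein remains an unconfirmed explanation. Your conclusion would be false, because one copy of PTEN can substitute, at least partly.

To see that, keep the promoter and follow it with GFP::T2A, PTEN with its stop codon, the unc-54 3′ UTR and the selection cassette, left in place. Reproduce the lot, as the credit can't yet be given to the UTR alone. Establish rescue against same-day wild type and null, and then put your Cowden variants into that identical design.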